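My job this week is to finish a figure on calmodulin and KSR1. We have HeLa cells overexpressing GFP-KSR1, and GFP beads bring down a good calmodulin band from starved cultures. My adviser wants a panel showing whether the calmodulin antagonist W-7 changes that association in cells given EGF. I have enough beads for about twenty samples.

Most people would run EGF with and without the antagonist and look for a weaker band. But if EGF has already emptied the control lane, there is nothing left to weaken. In overexpressing fibroblasts, EGF strips calmodulin from KSR1 in about a minute, and CGS9343B holds binding near its unchanged resting level. W-7 could therefore give me the darker band. I shouldn't expect rebinding in the tube to even things out, either.

I will spend four samples on EGF alone at 0, 1, 5 and 10 minutes, keeping 1 mM calcium in the lysis and wash buffers. Twelve more cover three independent repeats of vehicle and W-7, each with and without EGF, at a time when the change has finished.

I will express calmodulin per captured KSR1 relative to resting vehicle. If vehicle goes from 1 to nearly 0 while W-7 starts and stays near 1, release is blocked. I will also check viability, inputs and receptor phosphorylation. The precedent covers only one drug and one line, so W-7 might instead disrupt the resting complex. My unstimulated lanes will show that.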